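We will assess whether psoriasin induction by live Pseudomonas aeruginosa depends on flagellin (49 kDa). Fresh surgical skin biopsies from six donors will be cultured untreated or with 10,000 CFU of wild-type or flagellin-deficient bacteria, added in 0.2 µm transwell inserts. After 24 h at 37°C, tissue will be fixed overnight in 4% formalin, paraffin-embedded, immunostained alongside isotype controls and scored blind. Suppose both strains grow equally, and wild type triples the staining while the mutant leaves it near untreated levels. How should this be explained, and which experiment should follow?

I picture a bacterium in the insert. It divides for hours, reaches a high density and, if it is wild type, sheds flagellin and broken flagella. It cannot cross the membrane, so I wonder whether the inducer is held back too. Long filaments may be, but a 49 kDa monomer is only nanometres across, against pores of 200 nm, and the monomer is the form that TLR5 recognises. It has hours to diffuse through. Both strains are equally denied contact, and the threefold response shows that enough inducer arrives. The membrane limits my conclusion to diffusible signals, but it does not undermine the comparison.

Next I picture a keratinocyte. Flagellin can reach it from the cut edges, or possibly through the surface with help from bacterial rhamnolipids. There is time within 24 hours to make psoriasin, which formalin then fixes in place. The cell has also been wounded by surgery, but so have the untreated and mutant-exposed cells, so that cannot explain the difference.

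Could the mutant also release less of some other inducer? Losing the flagellum can alter other secreted products, and equal growth doesn't exclude that. However, such a change would have to account for nearly the whole response, whereas the missing protein is itself an established keratinocyte stimulus. I consider that the less likely explanation, and an add-back will test it.

I would explain the result as flagellin-dependent psoriasin induction that needs no bacterial contact, most likely through shed flagellin crossing the membrane and activating TLR5. Next I would add purified, low-endotoxin flagellin to the inserts, both alone and with the mutant, with and without a TLR5-blocking antibody, and include a complemented mutant. I expect flagellin to restore staining and blockade to reduce it. Rescue only alongside the mutant would point to an additional bacterial factor that helps deliver flagellin.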